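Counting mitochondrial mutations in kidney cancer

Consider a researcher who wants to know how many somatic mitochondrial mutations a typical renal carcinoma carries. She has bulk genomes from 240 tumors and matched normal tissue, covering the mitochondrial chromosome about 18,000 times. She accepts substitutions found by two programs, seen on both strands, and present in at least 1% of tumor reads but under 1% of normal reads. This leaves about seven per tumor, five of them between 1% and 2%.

A 1% call here rests on about 180 reads, which makes chance an unlikely explanation but says little about errors that recur systematically. Such errors can affect both strands, mislead both programs and land just above the limit in the tumor alone. Her seven could be several times too high.

She should start from a 5% threshold and let the substitution spectrum decide whether to go lower. After masking positions 513–525 and 3105–3109, she plots calls above 5% by strand and trinucleotide context. Real mutations are chiefly C>T on the heavy strand and T>C on the light strand. The control region, where this bias reverses, gets its own plot. She then examines the 3–5%, 2–3% and 1–2% bins in turn, stopping at the first with weaker asymmetry or surplus transversions, particularly T>G.

If T>G forms a fraction p of that bin and r of the calls above 5%, at least roughly (p − r)/(1 − r) of the bin is artifact, assuming the true spectrum is constant across heteroplasmies. She counts only calls above that bin and reports the rest as unresolved.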